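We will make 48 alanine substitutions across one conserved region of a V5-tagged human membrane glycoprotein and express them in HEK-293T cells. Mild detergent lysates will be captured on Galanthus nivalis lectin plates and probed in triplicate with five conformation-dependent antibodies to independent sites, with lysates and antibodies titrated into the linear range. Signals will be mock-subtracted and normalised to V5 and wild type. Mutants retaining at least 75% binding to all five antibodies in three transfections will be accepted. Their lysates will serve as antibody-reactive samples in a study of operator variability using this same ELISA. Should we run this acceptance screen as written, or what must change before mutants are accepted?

Mutant and wild type share a cell line, detergent, capture surface and detection chemistry. Apart from the substitution itself, they may differ in expression, extraction and glycosylation. V5 normalisation accounts for differences in the amount of protein, while three transfections guard against a fortunate preparation. A barely expressed mutant could give a respectable ratio of two tiny signals, but titration into the linear range, with mock subtraction, already requires a measurable response.

A fault common to all samples would be harder to see. Galanthus nivalis lectin favours mannose-rich glycans, so capture from whole lysates may enrich immature, intracellular protein. A mutant that never reaches the surface could therefore look like wild type. Likewise, five antibodies can bind normally to a protein whose conserved region has lost its function. Both limitations would matter if acceptance were taken as evidence of normal trafficking or activity. Here the lysates need only react in this same ELISA, so the population selected by the screen is the population the operators will measure.

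A substitution could also remove an antibody contact without disturbing the fold, causing a sound protein to be rejected. That rejection is appropriate, since samples reactive with all five antibodies are wanted. Loss of a glycosylation site might reduce capture, but any serious loss would appear during titration. Detergent effects on conformation are similarly included in the measurement, because the screen and the later study both use lysate.

Finally, mutants near 75% may fall on either side of the threshold by chance. This has little consequence, because operator variability is estimated from different people measuring the same material, and a lysate with a true value of 72% serves that purpose as well as one at 78%.

Run the acceptance screen as written. It directly measures the property required of these samples, in the assay in which they will be used, so confidence in its suitability is high.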